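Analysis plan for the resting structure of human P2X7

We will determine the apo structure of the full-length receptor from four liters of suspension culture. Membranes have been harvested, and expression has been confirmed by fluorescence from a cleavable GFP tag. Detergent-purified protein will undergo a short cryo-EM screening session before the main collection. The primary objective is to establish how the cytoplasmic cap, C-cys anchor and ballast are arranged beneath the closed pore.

The customary starting point would be the rodent formulation of 40 mM dodecyl maltoside and 8 mM cholesteryl hemisuccinate (CHS). For the human ortholog, this risks resolving only the extracellular and transmembrane regions. We will therefore keep the detergent at 40 mM and extract with 17 mM CHS. Because this value is not an established optimum, we will use 3D classification of the screening data to count particles with complete cytoplasmic domains. If many lack them despite an intact gel band, we will reassess CHS before inferring flexibility.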